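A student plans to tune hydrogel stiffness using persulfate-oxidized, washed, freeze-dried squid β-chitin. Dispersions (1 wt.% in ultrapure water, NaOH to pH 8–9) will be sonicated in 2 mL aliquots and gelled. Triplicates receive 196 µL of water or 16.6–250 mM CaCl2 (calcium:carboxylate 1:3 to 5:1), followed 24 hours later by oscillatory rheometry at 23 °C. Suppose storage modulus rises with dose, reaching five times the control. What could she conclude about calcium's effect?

The water control matches dilution and handling, so the rise can be attributed to added CaCl2. It is tempting to conclude that calcium bridges carboxylates on neighbouring fibrils, but salt also screens their repulsion, allowing more contacts without any specific binding.

Is there enough salt for that to matter? Adding 196 µL to 2 mL gives about 1.5–22 mM CaCl2, a nominal added ionic strength of 4–67 mM. The stated ratios imply only about 4.5 mM carboxylate, so the control probably contains just a few millimolar counterions. The top dose therefore raises ionic strength roughly tenfold or more, into a range where even NaCl can substantially stiffen charged nanofibril dispersions. Screening and bridging would both increase with dose, so the trend cannot separate them. She needs an NaCl series at matched ionic strength, ideally with MgCl2 to distinguish calcium from another divalent ion.

She can conclude that adding CaCl2 tunes stiffness up to fivefold, but not that the effect is specific to calcium or caused by calcium crosslinks.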